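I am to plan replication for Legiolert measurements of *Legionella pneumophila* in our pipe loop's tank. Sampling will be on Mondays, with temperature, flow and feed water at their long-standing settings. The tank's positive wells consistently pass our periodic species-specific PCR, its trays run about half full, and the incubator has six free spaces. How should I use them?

All my replicates will rest on one indicator. If something besides the target triggers it, replication just makes an overestimate more precise. With Legiolert, other bacteria can saturate one port's trays again and again while another location reads true.

For that to matter here, other organisms would have to supply an appreciable share of this tank's positives. Independent identification keeps saying that they don't, and I am extending that evidence to neither a new outlet nor new conditions.

So I can reasonably keep the existing routine without extra confirmation. I'll collect six separate bottles each Monday, run one tray from each, read the most probable numbers as usual, and report the mean and spread of their logarithms.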